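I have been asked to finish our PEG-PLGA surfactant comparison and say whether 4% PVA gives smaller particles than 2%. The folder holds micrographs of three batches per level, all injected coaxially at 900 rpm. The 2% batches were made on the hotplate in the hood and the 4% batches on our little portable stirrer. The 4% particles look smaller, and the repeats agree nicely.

Each PVA level has its own stirrer, so I cannot tell which change mattered. Different models at equal rpm can shift diameter by around a third. I am tempted to argue from 1/rpm scaling that no dial is that wrong, but the setting does not measure agitation. My tidy repeats also share their machine's bias. Evidence on this is slim, so I need to check our units. I will make three 4% batches on the hotplate, with the same beaker, bar and needle, and compare there. Meanwhile, I will report that both factors changed.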